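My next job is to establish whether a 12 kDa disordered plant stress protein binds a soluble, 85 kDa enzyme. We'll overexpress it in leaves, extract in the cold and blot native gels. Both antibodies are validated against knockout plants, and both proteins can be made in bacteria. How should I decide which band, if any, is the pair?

Cross-reaction is the obvious worry, but the knockout validation covers that.

What bothers me is identifying something by the distance it travels. Several properties set that distance, so unlike species can finish level. A disordered protein secreted by yeast can be cut short and still look large on a gel, because attached sugars slow the fragment.

My small protein could likewise disguise sizes. Human SDHAF4, also disordered, can carry complexes of 100 kDa or less up to about 150 kDa, while its own oligomers appear near 100 kDa. If mine does that, I'd label two unbound proteins at 97 kDa as partners and overlook any real pair above. Results vary between labs even for SDHAF4, so this is a suspicion to test.

I'll purify both proteins and run each alone in a dilution series on native and SDS gels. A native ladder collapsing to one SDS band would suggest self-oligomers. Then I'll try reconstituting the pair, verify its composition and run it beside the extract, blotting entire lanes. I'll assign a band only if it matches that standard and co-immunoprecipitation supports binding.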